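To learn whether one virus shuts out another, virologists infect mosquito cells with each in turn. In cells lacking a key antiviral defence, however, a normally mild first virus can do severe damage. The second then grows poorly, probably because its hosts are dying, and exclusion looks stronger than it is.

Biochemists measuring how yeast chemically reduce heme recover the pigment with the solvent pyridine. At the customary 40%, the signal keeps climbing, probably because injured cells leak reducing substances. In both cases, harm to the living material seems to enter the result as the activity under study.

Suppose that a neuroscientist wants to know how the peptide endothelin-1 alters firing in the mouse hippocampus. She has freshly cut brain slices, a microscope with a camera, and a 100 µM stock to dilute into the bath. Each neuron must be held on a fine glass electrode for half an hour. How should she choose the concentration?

Her treatment will also reach everything on which the measurement rests, so raising it until the response peaks could select for disruption. The surrounding slice is her equivalent of the host cells or the yeast, and it still contains blood vessels. In another region, the amygdala, 1 nM or more constricts these, unsettles recordings, probably by shifting the tissue, and eliminates firing. Such silence cannot be credited to receptors on neurons.

The hippocampus may share the problem, so she should find its vascular threshold and stay beneath it. That means trying 50, 100 and 200 pM on separate slices while filming a large vessel. She should keep the highest dose that leaves the vessel unchanged and the electrode's series resistance within 15% of baseline for 30 minutes. In the amygdala this is about 200 pM, which only partly reduces firing.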